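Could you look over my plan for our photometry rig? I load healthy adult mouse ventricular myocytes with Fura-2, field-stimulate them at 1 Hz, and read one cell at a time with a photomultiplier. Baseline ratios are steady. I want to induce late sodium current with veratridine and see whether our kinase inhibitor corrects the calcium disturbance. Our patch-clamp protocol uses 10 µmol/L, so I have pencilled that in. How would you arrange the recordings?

Start near 20 nmol/L instead. Your cells are free to stay depolarized longer and gain sodium on each beat, which loads them with calcium through sodium/calcium exchange. A patch-clamp dose can therefore be a hundredfold or more too high, leaving hypercontracted cells that no inhibitor can rescue.

1. Select cells without spontaneous activity, and record the ratio continuously alongside stimulus markers.
2. Apply 20 nmol/L and expect transients between stimuli within minutes. This starting value has limited support, so pilot it on your rig. Go lower if cells progressively shorten, and slightly higher if they stay regular, until extra events persist in cells that survive the full protocol.
3. Record baseline, veratridine, veratridine plus inhibitor, and veratridine again. Give each treatment more than two minutes, and count unpaced peaks in its last 50 seconds. Turn off sweep averaging, which hides them.
4. Calculate suppression as 1 − (mean count with inhibitor)/(mean count with veratridine alone).

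Events should return after inhibitor washout and decline with 10 µmol/L ranolazine. Test the inhibitor alone too, and measure currents directly before claiming late current block.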